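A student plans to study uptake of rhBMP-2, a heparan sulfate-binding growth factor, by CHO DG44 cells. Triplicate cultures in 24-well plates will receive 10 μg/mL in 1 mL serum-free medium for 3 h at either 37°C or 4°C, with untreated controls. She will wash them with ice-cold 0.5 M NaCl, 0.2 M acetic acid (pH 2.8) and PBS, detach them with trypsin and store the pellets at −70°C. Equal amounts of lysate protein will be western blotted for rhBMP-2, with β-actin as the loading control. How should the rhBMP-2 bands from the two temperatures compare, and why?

The blot will detect any rhBMP-2 in the pellet, inside or outside the cells, so I first ask what would remain if there were no uptake. Heparan sulfate will bind the protein at both temperatures, while endocytosis essentially stops at 4°C. With 10 μg per well, even 0.1% carryover is 10 ng, enough for a possible band.

Could surface carryover erase the difference? It would have to rival three hours of accumulated uptake after two complementary stripping steps. The acidic salt wash weakens receptor and heparan sulfate binding, and BMP-2 is more soluble in acid, which helps remove deposits. Trypsin then cuts surface proteoglycans and can clip the protein's basic heparin-binding ends. A trace might survive, but a dominant surface pool seems unlikely, and the 4°C lane gives an approximate measure of it.

I also wonder whether lysosomal degradation could hide uptake at 37°C. It will remove some protein, but roughly 350 nM ligand remains available to replenish the intracellular pool, and the cold washes and a brief trypsinisation leave little time to empty it.

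I expect a clearly stronger rhBMP-2 band at 37°C and a faint or absent one at 4°C, with none in untreated cells and similar β-actin throughout. The difference would reflect temperature-dependent internalisation, which protects the protein from stripping. Its intensity represents what has been taken up and retained at three hours.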